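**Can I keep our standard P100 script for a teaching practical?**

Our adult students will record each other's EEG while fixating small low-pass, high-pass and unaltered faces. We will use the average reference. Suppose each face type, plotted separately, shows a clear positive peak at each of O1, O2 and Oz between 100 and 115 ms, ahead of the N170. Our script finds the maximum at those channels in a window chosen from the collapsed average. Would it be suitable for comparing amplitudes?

The thing to rule out with these stimuli is a polarity reversal. Under an average reference, adults viewing small high-pass faces at fixation can show a negative occipital peak just when the P100 is due. A script will still return a maximum, but that number may not be a P100. That is when you would measure everything at PO7 and PO8. The picture varies from lab to lab, which is why your own separate plots decide the matter.

In the case you describe, they have decided it. Every face type is clearly positive at every channel you intend to use, so the script will be finding real P100s. The peaks also fall close together in time. With polarity shared and timing similar, the collapsed average is a sound guide to the window.

Don't tell the class to expect a particular ranking, because the high-pass peak may be larger or smaller, and earlier or later, than the others. Pick one window that comfortably contains all three peaks, such as 60 to 140 ms, and run your usual script at O1, O2 and Oz.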